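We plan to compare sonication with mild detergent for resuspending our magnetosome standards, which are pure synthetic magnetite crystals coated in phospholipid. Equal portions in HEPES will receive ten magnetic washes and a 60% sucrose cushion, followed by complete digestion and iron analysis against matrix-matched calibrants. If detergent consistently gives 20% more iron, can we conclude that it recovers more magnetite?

Detergent interference is the usual concern, but digestion and matched calibration cover that. You are also reading a total as one component, which exaggerates it if something else contributes. In bacterial extracts, unlysed cells can survive those same purification steps, with only about 25–45% of their iron in magnetite. By calculation, 90% lysis can then overstate free magnetosomes by roughly 25–45%, flattering the gentler treatment.

That requires cells, or some other reservoir of iron. Your crystals are synthetic and pure, so neither is present. Yes, more iron means more magnetite recovered. Divide each final iron amount by the input, and report the recoveries with their replicate variation.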